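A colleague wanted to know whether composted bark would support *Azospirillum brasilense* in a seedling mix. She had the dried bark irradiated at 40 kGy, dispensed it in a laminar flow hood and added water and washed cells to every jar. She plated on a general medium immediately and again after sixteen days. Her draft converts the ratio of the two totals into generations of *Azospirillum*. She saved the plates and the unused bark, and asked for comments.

The draft does not yet establish that *Azospirillum* grew. Every jar was inoculated and no colonies were identified, so the final total is an upper bound on the recoverable strain.

The hood keeps new organisms out but does nothing about those already in the bark. Drying generally makes bacteria more tolerant of radiation, and any survivors had sixteen moist days to feed on dead biomass. That is long enough for a handful to become millions. There is too little evidence to predict whether this bark is affected, but she can find out.

She should first test representatives of every colony type on the saved plates by strain-specific PCR and tally the types. Red or pink colonies would suggest *Deinococcus*, although *Azospirillum* can also turn pink. She should then recalculate net doublings as log2(fN/N0), where f is the verified fraction, N is the final total and N0 is the initial inoculant count, both per gram of dry bark.

Meanwhile, she should incubate replicate jars of leftover bark with sterile water alone, matching the original moisture, temperature and handling. These need plating at intervals through day sixteen, with plates kept at least a week and the detection limit reported.

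If those jars yield nothing and the colonies are confirmed, her calculation stands and the bark needs no further treatment.

If they yield growth, she should repeat the experiment, because competition may have held her strain back. Within a few days of inoculation, she should autoclave the bark in its final vessels, treating all alike because heat changes its chemistry. The starting point for irradiated soil is 20 minutes at 123°C for about 50 g of moist material in a 500 mL bottle, and she must retest to see whether that suffices for bark. The repeat should run from day-zero recovery to the plateau, with uninoculated jars and identity checks at each sampling.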